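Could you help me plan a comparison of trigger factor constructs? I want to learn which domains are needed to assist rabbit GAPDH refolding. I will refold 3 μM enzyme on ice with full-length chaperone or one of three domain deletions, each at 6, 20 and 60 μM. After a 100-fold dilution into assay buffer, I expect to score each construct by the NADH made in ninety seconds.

Record for longer. Trigger factor holds largely folded GAPDH monomers and delays their assembly, giving a lag that grows with concentration. At ninety seconds, a deletion that simply binds weakly might look like your best helper.

Follow every reaction through its upward bend, and divide the steepest linear slope by that of equivalent native GAPDH. Values may still dip at 60 μM, so see whether raising a lagging 6 μM sample's assay to 0.6 μM chaperone lowers its final slope. If so, match carryover throughout. Then compare constructs on their late slopes.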